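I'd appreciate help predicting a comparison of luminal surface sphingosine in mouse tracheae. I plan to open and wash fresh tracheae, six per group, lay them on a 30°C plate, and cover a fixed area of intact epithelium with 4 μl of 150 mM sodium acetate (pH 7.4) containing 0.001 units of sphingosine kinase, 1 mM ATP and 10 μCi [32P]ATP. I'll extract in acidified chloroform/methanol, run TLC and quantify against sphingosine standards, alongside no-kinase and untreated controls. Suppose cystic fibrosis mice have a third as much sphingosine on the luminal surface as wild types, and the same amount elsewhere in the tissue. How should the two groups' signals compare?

The obvious expectation is that cystic fibrosis tracheae will give about a third of the wild-type [32P]sphingosine-1-phosphate signal, because you are labelling the same area of surface in each.

That would fail if the reaction also labelled much of the sphingosine deeper in the tissue, since an equal contribution in both groups would pull the ratio towards one. However, neither the kinase nor ATP readily crosses intact membranes, and your drop sits on intact epithelium. Extraction releases internal sphingosine, but the acidified solvent also stops the enzyme, so that pool stays unlabelled. Your no-kinase control accounts for any labelling by the tissue's own enzymes. Nor should ATP supply flatten the difference: the drop holds 4 nmol, against roughly picomoles to tens of picomoles of accessible sphingosine.

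The straightforward prediction therefore holds. After subtracting the no-kinase background, expect the cystic fibrosis signal to average roughly one third of wild type, with some scatter between mice.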